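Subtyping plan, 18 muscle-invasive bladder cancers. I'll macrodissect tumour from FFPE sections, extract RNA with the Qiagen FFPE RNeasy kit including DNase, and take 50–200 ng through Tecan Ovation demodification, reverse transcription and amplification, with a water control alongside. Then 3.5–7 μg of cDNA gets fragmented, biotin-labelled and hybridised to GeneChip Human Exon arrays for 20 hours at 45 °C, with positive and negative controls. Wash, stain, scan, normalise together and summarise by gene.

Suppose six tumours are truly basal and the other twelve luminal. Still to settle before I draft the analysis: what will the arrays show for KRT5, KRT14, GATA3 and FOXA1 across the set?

Each gene is being compared with itself across tumours, so probe affinity and consistent amplification bias largely cancel. What might not cancel is anything that varies between blocks or extracts.

Extraction carryover is one candidate, since guanidine salts lower the 260:230 ratio and can inhibit enzymes. However, guanidine thiocyanate absorbs strongly at concentrations well below those that inhibit reverse transcription. The cDNA is also purified and loaded by mass, so little contaminant reaches labelling or hybridisation. Serious inhibition would show as poor cDNA yield, and modest overall dimming is handled by normalisation.

Fixation damage cancels less neatly because it affects some probes more than others. It can compress contrasts, but random priming and summarising over multiple probes suit fragmented RNA. To erase the pattern, it would have to overcome differences of roughly severalfold to tens of fold, running in opposite directions for the two marker pairs.

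Tissue composition also varies. Muscle and stroma dilute all four markers, while normal urothelium can contribute some of them. After macrodissection, that might blur an individual case but is unlikely to obscure the groups.

Expect the six basal tumours to show high KRT5 and KRT14 with low GATA3 and FOXA1, and the twelve luminal tumours to show the reverse. The keratins will probably give the larger contrast, with KRT14 more variable among basal cases. Draft the analysis around each gene's normalised log2 expression across tumours, where the four together should separate the groups.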